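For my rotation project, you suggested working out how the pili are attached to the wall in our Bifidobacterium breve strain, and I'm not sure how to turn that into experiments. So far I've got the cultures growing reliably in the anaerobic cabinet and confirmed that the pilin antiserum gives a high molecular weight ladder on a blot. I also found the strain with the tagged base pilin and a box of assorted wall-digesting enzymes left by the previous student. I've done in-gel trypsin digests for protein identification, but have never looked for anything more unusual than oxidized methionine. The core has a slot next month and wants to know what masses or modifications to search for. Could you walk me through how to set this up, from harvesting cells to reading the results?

I'd isolate the tagged base pilin and look for its C-terminal peptide still joined to a wall fragment, the expected product of sortase anchoring.

1. Locate the sorting motif and check that trypsin leaves roughly 6 to 20 residues ending at its threonine. Otherwise, choose Glu-C or Asp-N.
2. Harvest about a litre under your ladder-producing conditions, alongside an untagged control. Bead beat, boil in 4% SDS for 30 minutes, and wash the walls until detergent-free.
3. Digest overnight at 37 °C with mutanolysin (about 200 U/mL, pH 6.2) and lysozyme (1 mg/mL). Pilot this first, blotting pellet and supernatant to confirm release.
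4. Pull down the tag, excise the ladder and digest as usual.
5. Give the core calculated masses for the peptide ending at threonine plus each plausible wall fragment, minus water. Use published B. breve wall composition, varying stem length, bridge, amidation, attached sugars and cross-linking. Request stepped collision energies and the raw files.
6. Look for matches within 5 ppm, absent from the control, with both pilin and wall fragment ions. The GlcNAc ion at m/z 204.087 helps flag candidates.

Add the pilin truncated at that threonine to the database, or a standard tryptic search will miss it. If spectra are too complicated, an amidase from your box may simplify them by removing the sugars.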